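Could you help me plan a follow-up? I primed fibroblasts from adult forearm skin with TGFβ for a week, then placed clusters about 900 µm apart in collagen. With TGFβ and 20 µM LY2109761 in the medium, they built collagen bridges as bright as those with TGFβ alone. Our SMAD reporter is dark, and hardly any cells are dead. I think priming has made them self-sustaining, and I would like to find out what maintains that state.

Lower the dose first, because the inhibitor may be causing those bridges. LY2109761 suppresses remodeling around 2 µM, but at 20 µM it can induce remodeling through MEK–ERK without added TGFβ. Neither of your checks would detect this.

Set up 0, 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ. Match DMSO at no more than 0.2%, and give the drug a 90-minute head start. At 72 hours, measure reflection in a fixed, cell-free region between clusters.

Confirm that TGFβ alone (T) exceeds vehicle (C), then plot (T − D)/(T − C), where D is TGFβ plus drug. Look at the points before fitting anything. Suppression at middle doses, a rebound at the top, and bridges with inhibitor alone would implicate the drug.

Use the lowest dose that silences SMAD and suppresses bridges without increasing death or phospho-ERK relative to total ERK. The turning point rests on limited evidence, so do not assume 10 µM is safe. Pursue persistent activation only if remodeling survives at SMAD-silencing doses that do not themselves stimulate it.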